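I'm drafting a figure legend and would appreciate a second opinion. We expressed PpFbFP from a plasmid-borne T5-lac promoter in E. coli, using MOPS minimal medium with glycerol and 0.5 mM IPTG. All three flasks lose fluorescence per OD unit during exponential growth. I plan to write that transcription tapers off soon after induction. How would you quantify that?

Hold that sentence for now. Highly expressed PpFbFP can dim in glycerol minimal medium even with constant transcription, partly because it is degraded and possibly because flavin runs short. Put iLOV, the better choice, and a YFP benchmark into separate copies of your vector with that promoter. Grow them aerobically in the same strain, medium and IPTG. Subtract nonexpressing cells' fluorescence/OD and compare exponential-phase trends. Claim tapering only if YFP falls as well. If both stay level, the decline belongs to PpFbFP, and your figure should use iLOV.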